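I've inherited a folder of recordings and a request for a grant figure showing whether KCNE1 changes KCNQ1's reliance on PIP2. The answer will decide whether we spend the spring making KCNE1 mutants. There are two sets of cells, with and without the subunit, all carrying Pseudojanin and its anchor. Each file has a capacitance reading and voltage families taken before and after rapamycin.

The natural first move is to divide after by before and compare the two sets. But what is in my denominator? The phosphatase has been catalytically active since it was expressed, and with the anchor it can wipe out most KCNQ1/KCNE1 current unprompted. If the two channel types lost different amounts in the incubator, my ratios could send us after the wrong mutants.

Comparing their raw currents won't settle it, because KCNE1 itself changes amplitude. Each needs its own reference with dead Pseudojanin plus anchor. I also need to ask whether small currents were thrown away, since that would have removed the hardest-hit cells.

I'll run all four groups in parallel, with 10–25 cells each, picked on fluorescence alone and recorded drug-free two minutes after break-in. For each channel type and voltage, I'll work out 1 − (mean active pA/pF / mean dead pA/pF).

Others have made recruitment work with KCNQ channels, so I should test this before assuming it. If densities agree, I can use the ratios alongside time-matched dead controls. If they don't, the figure leads with the basal loss, and I'll label the rapamycin responses as applying to the remaining current.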